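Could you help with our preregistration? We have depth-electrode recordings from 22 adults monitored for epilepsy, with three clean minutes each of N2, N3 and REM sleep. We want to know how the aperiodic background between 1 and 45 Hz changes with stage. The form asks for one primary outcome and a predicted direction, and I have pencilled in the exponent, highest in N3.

Register knee frequency instead. Fit log10 P(f) = b − log10(k + f^χ), allowing for oscillatory peaks, and compute the knee as k^(1/χ). Predict that it is lower in N3 than in N2 or REM.

Expect χ to be nearly equal across these stages. Straight lines are steepest in N3 over the whole band, and often in REM over 30–45 Hz, but their slopes partly reflect where the spectrum bends, so neither ranking predicts χ. Because the evidence is exploratory, also register an equivalence margin and test the exponent differences against it.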